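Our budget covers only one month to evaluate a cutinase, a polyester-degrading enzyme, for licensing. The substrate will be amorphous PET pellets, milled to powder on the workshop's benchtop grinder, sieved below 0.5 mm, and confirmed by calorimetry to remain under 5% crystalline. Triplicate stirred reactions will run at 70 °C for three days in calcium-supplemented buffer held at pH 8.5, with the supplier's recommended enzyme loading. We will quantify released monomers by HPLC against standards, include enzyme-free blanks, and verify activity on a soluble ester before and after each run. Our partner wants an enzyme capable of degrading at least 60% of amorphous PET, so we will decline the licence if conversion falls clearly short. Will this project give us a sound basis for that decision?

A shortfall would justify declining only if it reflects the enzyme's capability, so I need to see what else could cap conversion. The benchtop grinder has no stated cooling, and friction could warm PET towards its glass transition. Calorimetry will catch new crystals, but is everything noncrystalline equally digestible? The enzyme needs chains that can move, and a crystallinity figure does not measure that. The soluble ester and blanks say nothing about it either.

That gives me only a suspicion. It takes experimental results on milled PET to know what follows, since the protocol cannot tell us. Grinding can turn mobile amorphous material into a rigid amorphous form that resists enzymes, without raising crystallinity. Conversion may roughly halve, though the evidence is thin and heat is only the suspected cause. Because only mobile material contributes to the heat-capacity step at the glass transition, the damage shows as a smaller step.

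As planned, I would trust a pass but not a failure. Pre-freeze the pellets in liquid nitrogen and mill them cold, then compare the first-heating step with that of unground pellets. Decline only if conversion falls short on powder that matches them in both step height and crystallinity.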